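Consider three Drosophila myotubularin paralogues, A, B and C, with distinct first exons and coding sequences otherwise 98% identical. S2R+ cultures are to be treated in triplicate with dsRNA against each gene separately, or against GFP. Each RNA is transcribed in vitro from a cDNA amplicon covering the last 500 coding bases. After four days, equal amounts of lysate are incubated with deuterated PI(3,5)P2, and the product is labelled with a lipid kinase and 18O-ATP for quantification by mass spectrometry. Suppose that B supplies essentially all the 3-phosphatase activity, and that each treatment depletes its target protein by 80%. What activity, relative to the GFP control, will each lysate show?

An S2R+ cell takes up the long dsRNA from the medium, and within hours Dicer-2 is cutting it into a pool of roughly 21-nucleotide siRNAs. These load into Argonaute-2, which cleaves any sufficiently complementary message. The cell has no information about which gene supplied the template, so the important risk is that each pool also recognizes the other two paralogues.

The distinct first exons offer no protection, because the amplicons come from the shared end of the coding sequence. At 98% identity, 500 bases contain only about ten differences. If these are scattered randomly, the chance that a given 21-mer matches another paralogue perfectly is 0.98 to the power 21, or roughly 65%, and many singly mismatched siRNAs will also work. For B to escape, nearly all the effective siRNAs would have to be disabled, which ten differences cannot plausibly achieve.

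A cell given A or C dsRNA therefore starts destroying B message almost as quickly as a cell given B dsRNA. Over the next four days, existing B protein decays and is diluted by division, while silencing persists. At lysis, all three cultures are depleted of B to a similar degree. The stated 80% loss of each intended target says nothing about the other proteins being spared. Deuterated substrate and 18O labelling distinguish newly formed product from endogenous lipid, but cannot identify which enzyme made it.

Assuming the assay is linear with enzyme amount, the A, B and C lysates will all show roughly 20% of the GFP control activity, with A and C perhaps slightly higher because of the mismatches. The pattern of 100%, 20% and 100% will not appear, and the data could wrongly suggest that all three enzymes are required. Assigning the activity to B calls for dsRNAs against the distinct first exons or divergent untranslated regions, checked for shared stretches of about 19 bases or more, with paralogue-specific measurement of all three transcripts after each treatment.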